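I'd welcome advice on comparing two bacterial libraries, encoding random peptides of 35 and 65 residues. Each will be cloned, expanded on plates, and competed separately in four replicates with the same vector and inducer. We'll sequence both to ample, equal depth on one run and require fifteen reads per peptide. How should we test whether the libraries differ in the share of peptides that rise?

Most people would ask about sequencing batch effects, but a shared run at equal depth largely answers that. Look instead at how each sample is multiplied before its members are counted. When a few founders give rise to many near duplicates, their fortunes outweigh everyone else's. Two samples can then differ simply because different founders proliferated.

In your libraries, cloning and expansion can each yield peptides that differ by just a residue or two. These can exceed fifteen reads and recur in all four replicates, and one family may amount to a fifth of a library's sequences. A big winning family among the long peptides, or a big losing one among the short, would favour the long library. A test on sequence counts would overstate its certainty, and you might attribute the gap to length.

Make the comparison between families. Within each library, calculate Hamming distances, including changes in the constant flanks, or edit distances where lengths vary. Unrelated pairs should lie near 33 mismatches in the short library and 61 in the long one. Scan single-linkage cutoffs and choose a stable one for each. If you find no plateau, inspect the alignments and report how the answer depends on the cutoff.

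Next, tabulate family sizes and see how many hits the largest contain. Let the member with the smallest standard error stand for each family, since choosing the fittest would favour large families. Finally, compare the two proportions of significantly rising representatives, using family totals as the sample sizes.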